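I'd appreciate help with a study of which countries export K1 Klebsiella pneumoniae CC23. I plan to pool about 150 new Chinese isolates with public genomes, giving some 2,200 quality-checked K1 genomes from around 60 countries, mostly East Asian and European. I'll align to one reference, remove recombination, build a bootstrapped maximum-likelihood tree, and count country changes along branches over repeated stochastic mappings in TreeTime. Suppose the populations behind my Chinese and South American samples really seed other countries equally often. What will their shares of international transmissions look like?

China will very probably appear to account for a much larger share of exports, and South America for very little, even though their true contributions are equal.

TreeTime infers ancestral locations from the labels on the tips. With many Chinese genomes, internal nodes will often be assigned to China, and branches leading elsewhere will count as Chinese exports. A thinly sampled South American source will often be missing from the clades it seeded, so its exports get credited to a better-sampled country, while its few genomes look like imports. With a collection dominated by East Asia and Europe, this imbalance is large and acts directly on the quantity you want. Bootstraps and repeated stochastic mappings reuse the same biased sample, so they can give tight intervals around the wrong shares.

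Repeat the analysis on many subsamples balanced by region and period, and simulate equal export rates under your actual sampling to see how large a gap arises artificially. Downsampling cannot recover unsampled lineages, so ranking exporters credibly will also need more South American genomes.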